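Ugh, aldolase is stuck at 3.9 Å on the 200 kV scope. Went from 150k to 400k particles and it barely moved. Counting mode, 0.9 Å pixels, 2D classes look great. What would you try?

My bet is uncorrected beam tilt. A plateau like that suggests a systematic error, and coma spoils high-resolution phases while leaving Thon rings and 2D classes looking fine. Split the particles into optics groups by session and image-shift position, then refine tilt and trefoil, anisotropic magnification, and per-particle defocus. Polish, refine in D2 and repeat, since the estimates improve with the map. Check the voltage, Cs and calibrated pixel size first.

Next I'd suspect thick ice or damaged particles. Refine only those from the thinnest ice, with CTF fits better than about 4 Å and little drift, and try 3D classification without alignment. If 50k selected particles match or beat all 400k, quality is your limit. Also remove duplicates and check the directional FSC for preferred orientation.

Before either job, make sure you aren't still using binned particles. Twofold binning puts Nyquist at 3.6 Å, suspiciously close to your plateau. Re-extracting at 0.9 Å in a box of 256 to 320 pixels would fix that.

If nothing moves, recollect on gold foil grids with thinner ice, 0.6 to 1.5 µm underfocus and a low dose rate, after checking parallel illumination and coma-free alignment. A short apoferritin run is a useful control: if that also misses 3 Å, look at the scope or camera.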